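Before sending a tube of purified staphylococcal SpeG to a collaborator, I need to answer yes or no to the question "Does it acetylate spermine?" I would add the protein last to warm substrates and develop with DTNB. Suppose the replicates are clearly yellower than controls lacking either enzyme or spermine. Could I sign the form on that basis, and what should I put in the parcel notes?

Yes, that result would answer the question. The control without enzyme accounts for background breakdown of acetyl-CoA. The one without spermine accounts for thiols in the preparation and CoA release that does not need the acceptor. A clear signal over both supports spermine acetylation.

I would ask for more if the form required catalytic efficiency or a Hill coefficient, or if you were about to reject the batch as sluggish. S. aureus SpeG looks over a thousandfold more efficient, and less cooperative, under a protocol that joins polyamine pre-incubation to detergent, reduced temperature, much less enzyme and more acetyl-CoA. The contribution of each change has not been sorted out.

Your form asks only whether activity is present, and the enzyme is active under either protocol. A faster assay would give the same yes.

Run the check as described and save the readings. In the notes, give the buffer, temperature, concentrations and order of addition, and call the test qualitative. If the signal clears both controls, sign the form and ship the tube.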